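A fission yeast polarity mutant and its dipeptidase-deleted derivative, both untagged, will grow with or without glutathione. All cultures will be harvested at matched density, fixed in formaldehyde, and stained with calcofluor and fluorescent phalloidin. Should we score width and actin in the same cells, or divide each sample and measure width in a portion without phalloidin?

Growth phase could confound width, but matching harvest density deals with that. More interesting is that every group receives a probe that binds the structure of interest. Such probes can alter living systems, as sensitive calcium indicators can make the neurons they report on more excitable. In yeast, Lifeact-GFP can apparently repair mutant shape in part and so hide a supplement's benefit, which is why tagged strains need untagged comparisons.

That interference requires cells that are still growing. Your phalloidin arrives after fixation, when they can no longer rebuild their walls, so use the same cells for both measurements.

1. Fix and stain all groups identically.
2. Score septum width and patch distribution separately in each cell.
3. Subtract treated from untreated width within each strain and replicate.
4. Compare the strains, taking stronger rescue without the dipeptidase as support for intact glutathione acting, rather than its breakdown products.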